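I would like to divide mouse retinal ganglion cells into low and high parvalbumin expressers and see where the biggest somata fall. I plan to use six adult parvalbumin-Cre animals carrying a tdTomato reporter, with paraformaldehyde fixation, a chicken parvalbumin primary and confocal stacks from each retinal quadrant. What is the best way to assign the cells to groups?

Most people would plot the intensities and cut the histogram in two. However, the big cells that land in your high group could land in the low group with a rabbit parvalbumin stain, even though both stains find the same positive cells. Uneven reporting by a primary and tdTomato bleed-through are both possible explanations, and which stain is nearer the truth is unknown.

Test the ranking before choosing a cutoff. Take retina without the reporter and apply your chicken antibody together with an independent one, using spectrally distant dyes. Reverse the dyes in a second piece. Image below saturation, draw outlines from a separate ganglion cell marker, subtract background, and divide big-cell by small-cell intensity for each stain in the same cells.

A discrepancy that moves with the dye points to detection. One that stays with the antibody calls for titrating both and staining with each separately. Don't average conflicting stains.

If the ratios agree, go ahead with your expression groups. If they don't, name the groups weakly and strongly labeled, and specify the staining setup.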